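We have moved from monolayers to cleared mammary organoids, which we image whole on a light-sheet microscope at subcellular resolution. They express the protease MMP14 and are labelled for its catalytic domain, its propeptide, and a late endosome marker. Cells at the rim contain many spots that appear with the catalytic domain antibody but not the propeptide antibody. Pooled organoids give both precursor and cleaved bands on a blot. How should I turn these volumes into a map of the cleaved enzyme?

The customary route is to subtract the propeptide channel from the total channel, but that counts every inaccessible propeptide as a removed one. A conformation or binding partner can hide the epitope in one compartment, whichever microscope you use. Your blot unfolds the protein and shows only that cleavage occurs somewhere. The entire spot pattern could still be precursor.

1. Put most of your effort into finding control organoids that contain precursor but have no detectable cleaved band on a reducing blot. Try parental or mock-transfected material. Cleavage can continue under a protease inhibitor, so treated organoids must pass the same test.
2. Fix, clear, label, and image control and experimental organoids identically, comparing cells at similar depths.
3. Sum the slices through each cell and outline its cytoplasm, leaving out the nucleus. For each antibody, calculate 100 × standard deviation / mean pixel intensity. Higher values indicate spottier staining. In the unsummed volume, also calculate each antibody's Pearson correlation with the endosome marker.
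4. Using means from at least three independent cultures, compare the gap between antibodies in the two groups. If it remains in the control, it cannot identify cleaved MMP14. If it emerges only where cleavage is detectable, your interpretation gains support.
5. Verify any assignment by blotting isolated endosomes or staining with a validated antibody against the newly cut end.

If the control shows the mismatch, or no suitable control exists, label the map "MMP14 lacking an accessible propeptide epitope." That could mean cleaved enzyme, masked precursor, or both.

The evidence for masking is indirect and comes from another protein in one cell background. Trace cleavage or off-target binding could also produce spots in your control. Test both antibodies on knockout material, and check that they recognize both endogenous and introduced MMP14 if the species differ.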